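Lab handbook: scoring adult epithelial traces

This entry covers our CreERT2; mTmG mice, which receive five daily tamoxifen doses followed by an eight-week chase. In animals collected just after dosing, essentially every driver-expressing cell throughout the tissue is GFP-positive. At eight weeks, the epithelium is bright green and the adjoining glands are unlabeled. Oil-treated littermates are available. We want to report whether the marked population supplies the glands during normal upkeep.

Score these animals with mTmG as usual. An empty compartment is misleading when limited Cre activity recombines only a small share of the starting cells. Under those conditions, Rosa26 reporters can differ more than tenfold, as with a single Wnt2-CreERT2 pulse, where the dimmer R26R-EYFP marks far more cells than mTmG. Reporters must then be compared before a fate is excluded. Here, essentially the whole starting population is already green. A more efficient reporter would have almost no cells left to add, so no extra cross is needed.

1. Record the starting labeled fraction, calculated as GFP-positive driver-expressing cells divided by all driver-expressing cells. This number lets readers trust a negative result.
2. Examine the oil-treated littermates at the same age. Recombination without tamoxifen would blur the time at which cells were marked.
3. Cut thick sections across the tissue and image them by confocal microscopy. A small patch of descendants can fall between widely spaced thin sections.
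4. Identify gland cells with independent markers and a nuclear stain. Membrane GFP on a neighboring cell can otherwise be assigned to the wrong cell.
5. Divide GFP-positive gland cells by all gland cells examined, and do the same for the epithelium. Keep the values separate for each mouse, because the animal is the replicate.
6. State how many animals and cells were scored. Sampling determines how rare a contribution could have escaped notice.

If the glands remain unlabeled, report that the marked population made no detectable contribution to them over eight weeks of normal upkeep, despite near-complete initial labeling. Keep the claim to that interval and condition, since injury or a longer chase poses a different question.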